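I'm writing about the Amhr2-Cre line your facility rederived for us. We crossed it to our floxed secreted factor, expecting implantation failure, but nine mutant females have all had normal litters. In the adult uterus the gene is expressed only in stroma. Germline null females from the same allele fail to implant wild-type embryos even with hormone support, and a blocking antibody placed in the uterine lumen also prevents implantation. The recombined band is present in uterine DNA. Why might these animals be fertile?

The likeliest explanation is that enough stromal cells escaped deletion to supply the factor. Amhr2-Cre starts in the embryo and is efficient in myometrium but patchy in stroma, particularly on the mesometrial side, and a secreted protein from the remaining cells can rescue their neighbours. Your recombined band shows only that some cells deleted, and those could be largely muscle. Given the null and antibody results, I wouldn't conclude that the factor is dispensable. For now, report that these nine Amhr2-Cre mutants had normal litters, and that a stromal requirement isn't excluded.

To check, collect mutant and control uteri on day 4 of pregnancy, counting the plug as day 1. Run in situ hybridisation with a probe confined to the floxed exon, or qPCR for that exon on isolated stroma. Staining for a secreted protein won't reliably show which cells made it.

If substantial expression remains, I'd move to Pgr-Cre, which deletes efficiently throughout the postnatal uterus. Although it starts later, it may reveal a defect that the earlier driver missed. That doesn't hold for every driver and allele, so measure stromal deletion in those mice too. Its epithelial activity matters little for a stromal gene, but it also acts in ovary, oviduct and pituitary, so check progesterone and confirm with wild-type embryo transfers. Making your current mice flox/null may help, although it won't fix cells that never express Cre.

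If stromal deletion is nearly complete, look for another source, either protein arriving from the circulation or expression switched on in epithelium during pregnancy. Both would fit the null and antibody results, so assay serum and examine day 5 implantation sites, marked with intravenous blue dye.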